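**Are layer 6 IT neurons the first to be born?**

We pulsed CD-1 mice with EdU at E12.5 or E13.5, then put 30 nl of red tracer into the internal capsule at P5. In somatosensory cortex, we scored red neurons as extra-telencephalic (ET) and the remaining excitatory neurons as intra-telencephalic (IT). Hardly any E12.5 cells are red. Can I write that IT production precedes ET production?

Identify IT neurons directly before claiming that: saturate the corpus callosum with fluorescent cholera toxin B at P5, before their transient axons are pruned. Small capsule injections label mainly E13.5-born neurons. They miss the E12.5 cohort, which also lacks callosal labeling, so calling it IT can reverse the order.

At P10, calculate the callosally labeled fraction of EdU-positive excitatory neurons in the opposite hemisphere, by layer and birth date. Add E14.5, when many deep IT neurons arise. Reject poorly filled brains, and report cells unlabeled by either route separately.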